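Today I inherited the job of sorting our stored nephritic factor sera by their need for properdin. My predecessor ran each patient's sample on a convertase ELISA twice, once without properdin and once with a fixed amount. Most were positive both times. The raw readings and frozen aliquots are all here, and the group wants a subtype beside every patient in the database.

My first impulse is to call the double positives independent. But antibodies whose activity in serum is suppressed by properdin can still bind above cutoff, so I would be merging two types. Even a reduced reading won't separate them, as both lose signal.

I'll leave the subtypes open and measure convertase stabilization with and without properdin blockade. Only sera active both ways get called independent. Those needing blockade are inhibited, and those needing properdin are dependent. Afterward I'll run binding across a properdin series, alongside functionally typed references, to support the calls.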